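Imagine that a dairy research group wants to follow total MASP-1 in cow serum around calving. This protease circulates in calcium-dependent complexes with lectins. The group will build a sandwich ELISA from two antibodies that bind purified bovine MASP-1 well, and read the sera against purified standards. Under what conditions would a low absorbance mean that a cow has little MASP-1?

Absorbance is background plus a contribution from molecules that bind both antibodies. Reading it against a standard assumes that molecules in serum do this as readily as purified ones.

That assumption can fail. Two nanobodies that individually bind purified human C1r/C1s tightly in calcium yield no sandwich signal from plain serum. They do yield one from serum at 1:100 with 5 mM EDTA, or from EDTA plasma. Bovine MASP-1 could conceivably act the same way.

Two portions of one serum contain equal amounts of target, so any difference on adding EDTA must come from detection or background. This holds whether EDTA frees the target from a complex, as is suspected for C1r, or acts by another route. MASP-1-depleted serum reveals changes in background. Purified MASP-1, kept below saturation so that losses show, reveals damage to the assay.

The group should therefore run all three materials in duplicate on one plate, with and without 5 mM EDTA. If serum rises, depleted serum remains near blank and purified protein stays detectable, it should take EDTA forward into recovery and dilution validation. Failing that, it should continue without EDTA.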